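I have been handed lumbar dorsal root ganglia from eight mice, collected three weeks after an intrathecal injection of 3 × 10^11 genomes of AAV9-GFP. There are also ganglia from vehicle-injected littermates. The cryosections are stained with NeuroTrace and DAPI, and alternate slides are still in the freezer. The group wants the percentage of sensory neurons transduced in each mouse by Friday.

At this dose, some of the brightest GFP neurons can lose their NeuroTrace staining, and other neurons may be replaced by satellite cell nodules. Counting from NeuroTrace alone could understate transduction and conceal injury.

I will code the slides, hide GFP and outline stained neurons with visible nuclei (N). Then I must overlay unsaturated GFP images and find unoutlined cells with neuronal size, shape and a nucleus, tallying doubtful ones separately. One threshold from the vehicle ganglia gives me the original positives (P) and added positives (A). For each mouse, I will report 100 × (P + A)/(N + A) beside 100 × P/N. The correction is unvalidated and may be small, and I need a second neuronal marker to check for cells lacking both signals.

Clusters of small, packed nuclei get recorded, but never as neurons. I will stain the spare slides with hematoxylin and eosin, grade them blind from normal through extra mononuclear cells to nodules, and compare neuron numbers and sizes with controls. If there are lesions, Friday's figure is a percentage of surviving neurons.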